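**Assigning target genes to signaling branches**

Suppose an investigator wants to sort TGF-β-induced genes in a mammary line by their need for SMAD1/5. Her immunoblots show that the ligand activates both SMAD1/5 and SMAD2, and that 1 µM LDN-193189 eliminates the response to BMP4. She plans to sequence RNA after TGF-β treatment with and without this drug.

Her gene list will be only as good as the blockade. Under TGF-β, some SMAD1/5 phosphorylation survives LDN-193189, so dependent genes may stay induced and be misclassified. Drug-bound ACVR1 may still recruit SMAD1/5 for TGFBR1 to phosphorylate, although this is unproven. Before sequencing, she should supplement the drug with 0.125–0.25 µM SB-431542, selecting the smallest amount that erases the induced phospho-SMAD1/5 band at its peak while largely preserving phospho-SMAD2. Libraries should come from that condition, once she has confirmed that ID1 induction collapses and JUNB induction persists.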